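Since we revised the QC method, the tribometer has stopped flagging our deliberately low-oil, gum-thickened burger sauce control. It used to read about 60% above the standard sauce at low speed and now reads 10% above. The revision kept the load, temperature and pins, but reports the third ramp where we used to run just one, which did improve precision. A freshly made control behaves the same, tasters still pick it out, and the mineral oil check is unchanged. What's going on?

Most likely the difference you need to detect is mainly in the first ramp. Each ramp works the sauce further, and friction can fall more in a low-oil, gum-thickened one. The standard sauce probably lays down an oil film quickly, while the control needs more rubbing to do so. By the third ramp both have lubricated the contact, so precision improves but the gap shrinks. Tasters get unworked sauce, and the mineral oil check wouldn't show this because it has no emulsion to break down.

I'd confirm and fix it in this order:

1. Compare ramps one, two and three, using saved data if you have it. Otherwise, run three fresh loadings of each sauce, alternating them and cleaning thoroughly. A gap falling from about 60% to 10% confirms that ramp choice is responsible. If high first-ramp friction returns with each fresh loading on the same pins, wear isn't causing the drop.
2. Restore the first ramp at low speed as the pass or fail result. Keep the third as a separate result if useful, since the drop between them may be a good second flag.
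3. Recover precision by averaging the first ramps of two or three fresh loadings, with fixed stirring, sample amount and waiting time. Averaging successive ramps would dilute the difference. Run in new pins beforehand with a reference fluid and clean them, so that the sample doesn't do the conditioning.
4. Recheck the limits with several good batches and the control. Judge the method by the gap between them relative to the scatter, and require the control to fail after any future revision.

If the first ramp now also shows only 10%, look for another change that came with the revision. Oil carried over on the pins is the first suspect, which a new set will reveal. After that, check for a longer temperature hold or added preshear by running the archived method alongside the new one.

Until this is settled, use the old method or a taste check for release. Also review batches passed since the revision, using stored first ramps or retained samples, because a low-oil batch could have got through.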